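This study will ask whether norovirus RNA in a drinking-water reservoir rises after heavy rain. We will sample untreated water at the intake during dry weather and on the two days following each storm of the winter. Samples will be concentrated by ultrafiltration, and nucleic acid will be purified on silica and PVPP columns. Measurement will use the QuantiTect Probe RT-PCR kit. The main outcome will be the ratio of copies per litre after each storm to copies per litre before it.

The ratio requires a measurable dry-weather baseline, so the reaction mix comes first. Column cleanup plus BSA is the customary choice, but BSA at 400 ng/µL gains no more than about one cycle. With this kit, T4 gene 32 protein (gp32) lowers norovirus Ct by several cycles in one purified source-water concentrate, and possibly in others. Results are not consistent across laboratories, so we will confirm the benefit locally.

1. We will prepare our usual mix with and without gp32 at 25 ng/µL. Any BSA will be non-acetylated and held at 400 ng/µL in both. The pair is workable, though not known to beat gp32 alone. We will not substitute 1 M betaine or GC-RICH solution, because they can lose positives.

2. We will spike equal amounts of norovirus RNA into a dry-weather extract, a storm extract and clean water. Each will run in triplicate in both mixes on one plate, with unspiked extracts and no-template controls.

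3. We will retain gp32 if it restores detection in a spiked extract or lowers its Ct by more than the scatter among replicates. Otherwise, we will omit it.

4. Standards and samples will share the chosen mix. If gp32 also boosts clean RNA, standards made without it would inflate our concentrations.

5. Every extract will have a spiked-RNA control, because storm and dry-weather water may behave differently. A delay of more than about two cycles relative to water will prompt dilution or repurification and a retest.

6. We will seed a portion of each concentrate with murine norovirus before extraction. Even with both proteins, seeded virus runs roughly 3 to 10 cycles later in many concentrates than in clean water, extraction loss included. If it is late while the RNA spike is on time, we will investigate extraction.

We will calculate storm ratios, corrected for dilution and volume, only from pairs measured in the same mix with acceptable controls.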